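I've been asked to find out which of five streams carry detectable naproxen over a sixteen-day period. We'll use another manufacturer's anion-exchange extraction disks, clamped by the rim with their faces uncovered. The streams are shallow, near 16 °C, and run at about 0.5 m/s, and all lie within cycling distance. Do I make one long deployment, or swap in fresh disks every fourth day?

The single deployment assumes a durability that I haven't seen demonstrated. Knowing that a material binds my analyte tells me nothing about how long it stays in one piece outdoors, and if it gives out before collection, its whole record may go with it.

Bare Empore anion-exchange disks can begin to deteriorate structurally after some seven days in water like this, becoming awkward to handle or extract. With no established cause, I can't say whether a different make is better or worse. But sixteen days is more than double that figure, and failure could leave a contaminated stream off my list.

So I'll swap every fourth day, staying within the one to four days advised for bare Empore disks. Beforehand I'll put spares in the fastest stream for 4, 8 and 16 days, then try unclamping, drying and eluting them, which should reveal this make's own limit. If longer stays are wanted later, I'll test a 0.2 µm polyethersulfone cover. I won't convert those masses to concentrations without a naproxen uptake curve for that assembly, as even covered Empore disks get halfway to equilibrium with some herbicides in six days.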